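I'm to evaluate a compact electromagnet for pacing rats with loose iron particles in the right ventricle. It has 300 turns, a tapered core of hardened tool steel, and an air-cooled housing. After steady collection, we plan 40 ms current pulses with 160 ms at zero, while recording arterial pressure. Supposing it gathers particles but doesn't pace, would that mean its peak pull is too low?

Cutting the input doesn't necessarily end the force when a component has memory. Any lingering attraction may hold a free object against the surface that it ought to leave and hit again. Hardened steel stays magnetised, so this core could supply its own holding field. A modest holding current nearly stops rat pacing, probably by preventing fresh impacts. Whether our remanence is enough to do so is only a suspicion, but I could end up ordering a bigger driver for nothing.

It is the field that has to disappear for most of the cycle, even if particles drift off. I'll put a Hall probe at the working distance and read it during the 160 ms gaps. If field remains, I'll fit a low-coercivity core and repeat at matched peak field and gradient, confirming that the gaps are field-free before judging the coil's strength.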